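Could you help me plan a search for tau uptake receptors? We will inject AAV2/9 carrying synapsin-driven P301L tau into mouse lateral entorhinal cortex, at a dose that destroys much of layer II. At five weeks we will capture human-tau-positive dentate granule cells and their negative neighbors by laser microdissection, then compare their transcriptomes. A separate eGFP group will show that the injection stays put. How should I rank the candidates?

First establish that these cells took up tau. As this pathway degenerates, co-injected eGFP also appears in scattered granule cells, whereas eGFP given alone stays in the pathway even at a higher dose. The likely cause is vector escaping dying terminals, so your screen could end up ranking features of transduced cells.

1. Add mice given 2 billion particles each of tau and eGFP vectors, alongside mice given 3 billion of eGFP vector alone.
2. At five weeks, score both proteins in granule cells, and measure entorhinal survival and terminal loss. Downstream eGFP means the tau-positive cells cannot count as specific propagation, though it does not identify the route.
3. Test those cells for transgene RNA by in situ hybridization, confirming that weakly transduced neurons test positive.

If transcripts are present, move the screen to a vector-free model, with a bystander protein control if it also degenerates. Their absence favors protein uptake, which may still be nonspecific. Hold the sequencing until you have these answers.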